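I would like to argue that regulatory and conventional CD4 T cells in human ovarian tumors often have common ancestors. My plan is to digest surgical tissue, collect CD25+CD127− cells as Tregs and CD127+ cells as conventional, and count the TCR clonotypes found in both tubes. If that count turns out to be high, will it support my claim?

I need to think about what lands in my second tube. It will hold any CD25+CD127+ cells. In human breast tumors, those cells can look like activated Tregs by gene expression and share their clones, so labeling them conventional can push up the overlap. I can't assume that ovarian tumors behave alike, but I can check.

I'll collect CD25−, CD25+CD127− and CD25+CD127+ cells separately. On spare cells from each tumor, I'll compare FOXP3, CCR8 and CTLA4 across those gates, watching for two peaks that would suggest a mixture.

Then I'll divide shared clonotypes by all distinct Treg and conventional clonotypes, twice per patient: once using only CD25− cells as conventional, and once adding the double positives. If the value clearly moves up or down, my result depends on the gate.

Even a Treg-like stain wouldn't reveal their ancestry. They could be converting conventional cells, or established Tregs with some CD127.

I'll base my argument on sharing between Tregs and CD25− cells, and report the double positives separately.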